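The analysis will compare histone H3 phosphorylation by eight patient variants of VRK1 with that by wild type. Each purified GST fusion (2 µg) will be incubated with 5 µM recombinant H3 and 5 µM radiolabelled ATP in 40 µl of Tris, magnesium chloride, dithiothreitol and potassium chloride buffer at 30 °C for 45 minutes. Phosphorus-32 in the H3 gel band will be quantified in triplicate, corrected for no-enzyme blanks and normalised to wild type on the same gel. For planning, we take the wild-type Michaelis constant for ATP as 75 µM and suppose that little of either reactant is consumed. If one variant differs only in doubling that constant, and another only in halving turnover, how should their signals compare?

Both variants should give about half the wild-type signal and will be practically indistinguishable.

With little substrate consumed, signal is proportional to turnover multiplied by [ATP]/(Km + [ATP]). That fraction is 5/80 for wild type and 5/155 when Km doubles, giving 52% of wild type. Halving turnover gives 50%, and triplicate gel measurements will not resolve that gap.

Altered recognition of H3 cannot affect this comparison, because each variant differs only in the stated parameter, and H3 phosphorylation is itself the intended readout. Both will be reported as roughly twofold reductions at 5 µM ATP. Near-saturating ATP would separate them, restoring the first towards wild type while the second stayed at half.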